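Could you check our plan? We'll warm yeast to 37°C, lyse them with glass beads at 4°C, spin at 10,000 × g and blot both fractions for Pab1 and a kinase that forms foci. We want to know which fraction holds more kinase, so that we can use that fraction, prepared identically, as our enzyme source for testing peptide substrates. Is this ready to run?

Your plan passes a possibly delicate assembly through lysis and separation, which can shake off its weakest members. After mild heat, a protein can leave its foci during native fractionation even though Pab1 pellets, probably because it is less firmly bound. That misleads anyone who reads the pellet as a record of recruitment in the cell.

You, however, are asking where the kinase ends up in the tube. If some falls off during lysis, it really is in the supernatant, and it will be there again when you prepare your enzyme.

Go ahead with native fractionation, which your activity assays need anyway. Clear at 2,000 × g, spin for 10 minutes at 10,000 × g, load equal proportions of pellet and supernatant, and take the richer fraction.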